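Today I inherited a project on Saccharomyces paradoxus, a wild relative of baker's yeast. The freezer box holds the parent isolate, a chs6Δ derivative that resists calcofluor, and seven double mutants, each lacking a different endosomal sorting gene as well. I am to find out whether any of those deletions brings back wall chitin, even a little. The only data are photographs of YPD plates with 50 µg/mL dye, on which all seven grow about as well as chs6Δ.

I cannot call these negatives yet, because YPD at that dose can hide a partial recovery. Doubling the dye is tempting, but sorting mutants can fail at 100 µg/mL without having gained any chitin. I will change the medium and stay near 50 µg/mL. Baker's yeast reportedly makes more chitin on synthetic complete medium, which may bring a weak effect into view. The evidence is thin and comes from one S. cerevisiae background, so this species needs its own pilot.

1. For each liter, I will sterilize 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL.
2. Once it has cooled somewhat, I will add 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, and then Fluorescent Brightener 28 to 50 µg/mL. Without buffer the dye precipitates. Matching plates get no dye.
3. My pilot needs the parent, chs6Δ, and chs6Δ combined with apl2Δ (strong positive), apl6Δ (weak positive) or apl1Δ (nonspecific control). I must check by chitin assay that they play those roles here. I want the lowest dose that separates the weak positive from chs6Δ and spares the nonspecific control.
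4. I will spot tenfold dilutions of everything, grow them at 30°C, and score on days two and three. Any reproducible, dye-dependent inhibition relative to chs6Δ makes a candidate, whatever YPD showed.
5. For candidates and doubtful negatives, I will extract 35–50 mg of cells in 6% KOH at 95°C for 90 minutes, wash the pellet, and digest it with chitinase at pH 6.0 and 37°C for 18 hours. I will read N-acetylglucosamine at 570 nm by the borate and dimethylaminobenzaldehyde reaction against 0–2 mM standards.

Chitin in nmol/mg is mM times digest volume in µL, divided by cell mass in mg. After normalizing to the parent, I will claim restoration only where it exceeds chs6Δ across independent experiments.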